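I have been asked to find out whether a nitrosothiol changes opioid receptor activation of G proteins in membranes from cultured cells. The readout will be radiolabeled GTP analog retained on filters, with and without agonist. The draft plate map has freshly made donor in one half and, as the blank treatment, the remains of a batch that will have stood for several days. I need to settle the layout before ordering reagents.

That blank is a decayed reaction mixture. Two-day-old S-nitrosocysteine, exposed to light and air, all but wipes out receptor-stimulated binding in rat brain sections, and I suspect our leftovers could upset membranes too. If so, a harmless fresh donor would look stimulatory beside them.

I'll measure basal and agonist-driven binding with buffer, new donor, old donor and thiol-free vehicle of the same age. For specificity, my first try will be dithiothreitol reversal plus several freshly made nitrosothiols. Until the leftovers match buffer in these membranes, buffer is my reference.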